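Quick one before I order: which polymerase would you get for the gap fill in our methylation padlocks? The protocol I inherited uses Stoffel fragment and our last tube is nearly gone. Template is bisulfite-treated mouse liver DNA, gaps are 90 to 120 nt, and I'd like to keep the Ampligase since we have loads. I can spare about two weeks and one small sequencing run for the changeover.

I'd order Hemo KlenTaq from NEB. Like Stoffel, it's a truncated Taq without 5' nuclease activity, it copies uracil-containing templates, and it's widely used with Ampligase for gap filling.

1. Save your remaining Stoffel as the comparator, and convert one batch of liver DNA for the whole test.
2. In week one, keep your buffer, dNTPs and temperatures unchanged, and try about 0.3 µl of Hemo KlenTaq per 25 µl capture, plus half and double that. Titrate, because the amounts won't translate directly. Run duplicates alongside Stoffel, with a no-template control.
3. Compare yield by qPCR and size on a gel, looking for full-length product with little of the empty-circle band 90 to 120 bp below it. If yield is low, lengthen the fill and ligation step and use fresh NAD, which Ampligase needs. If empty circles dominate, compare your usual dNTP level with 5, 50 and 500 nM in a 16-hour fill at 50 °C. With Stoffel, less dNTP can give more inserts, but that varies between protocols and may not carry over to Hemo KlenTaq.
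4. In week two, sequence the best condition against Stoffel on three or four DNAs, including a half-methylated control. Switch if on-target rate and uniformity are similar and methylation agrees as closely as your Stoffel replicates do.

Klentaq1 from DNA Polymerase Technology is the nearest alternative if supply is a problem, and Phusion U is worth trying if you also need accurate variant calls. Avoid ordinary Phusion and Pfu, which stall at uracil, and any hot-start version needing heat activation, since that would melt off your annealed probes.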